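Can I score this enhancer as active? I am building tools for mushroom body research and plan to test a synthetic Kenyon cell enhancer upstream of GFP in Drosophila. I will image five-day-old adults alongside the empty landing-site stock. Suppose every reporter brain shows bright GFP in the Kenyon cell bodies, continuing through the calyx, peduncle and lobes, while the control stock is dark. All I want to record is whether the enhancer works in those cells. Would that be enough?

Yes, score it as active in Kenyon cells. Image the reporter and the control with the same settings, take stacks through the cell body clusters, and follow the signal into the lobes. A consistent mushroom body pattern that is absent from the landing-site stock is the evidence you need.

Extra care is called for when a line is dark. In young adult flies carrying synthetic Kenyon cell enhancers, a line without GFP can also lack the Kenyon cell marker Dachshund, even while other insertions at the same site work. Darkness alone therefore does not establish that the enhancer had normal cells to work in. Such a line needs a marker stain before it is called inactive, and stays inconclusive if the marker is missing too.

Your supposed result has no absent signal to account for. The GFP itself shows you the cells, and their projections identify them. You do not need an outcross or a second transformant to make this call. Save representative stacks and record the enhancer as active in five-day-old adults.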